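Does a mutation said to abolish a process really abolish it? The chloride channel CLC-0 has a fast gate and a slow one, and its Y512A mutant supposedly keeps the slow gate open. In fact that gate still shuts frequently. Its briefer closures get attributed to the fast gate, which then seems to open less readily than it does. Whenever a process is presumed gone, its remainder is credited to something else.

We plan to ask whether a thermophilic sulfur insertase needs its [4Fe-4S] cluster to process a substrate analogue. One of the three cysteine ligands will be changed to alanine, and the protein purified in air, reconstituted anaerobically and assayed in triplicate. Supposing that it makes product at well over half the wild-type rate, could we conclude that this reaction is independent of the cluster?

That inference treats one small change as complete removal, although such changes often merely weaken their target. The alanine corresponds to Y512A, and surviving cluster to the gate that still closes. Excess iron and sulfur probably reload the damaged site, so ordinary cluster chemistry would be credited to a cluster-free route. Channel recordings can be partly cleaned by discarding long closures, but product carries no such mark of its origin. We need a better protein.

The conclusion would therefore be unsafe. Even with its usual substrate, this enzyme can lose one ligand and retain about two-thirds of its activity after reconstitution, with almost normal absorbance. Measure A410/A280 straight after purification, expecting roughly half the wild-type ratio, and again after reconstitution and desalting. Then test the analogue with the pairwise doubles and the triple, checking that they fold. Activity that dwindles to almost nothing along this series would support a requirement for the cluster.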